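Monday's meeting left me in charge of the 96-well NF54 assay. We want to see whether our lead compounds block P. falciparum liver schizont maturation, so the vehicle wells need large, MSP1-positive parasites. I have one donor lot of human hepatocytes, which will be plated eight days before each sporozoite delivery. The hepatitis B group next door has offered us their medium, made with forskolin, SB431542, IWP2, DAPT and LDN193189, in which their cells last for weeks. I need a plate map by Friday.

The offer is convenient, but lasting differentiation and support for a virus do not tell me how schizonts will grow. I should expect that medium to do no better than a B27 base, and probably worse in both number and size. Three of its compounds help when given alone, yet their benefits do not survive in the full mixture. The reason is unknown, although forskolin might oppose IWP2 by activating Wnt through cAMP.

My map therefore starts with reference wells of serum-free Williams' E plus B27. Conventional serum medium would lose much of its permissiveness before the delivery.

Next come the single additives. IWP2 at 0.5 µM is my favorite because it raises size, DNA content and MSP1, though I should not expect extra parasites. Separate wells get 10 µM SB431542, for counts and MSP1, and 5 µM DAPT, for counts and size. I have no reason to expect help from forskolin or LDN193189. Another set gets 3 µM CHIR99021, where smaller day-five schizonts at unchanged counts would support Wnt dependence.

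The neighbors' medium gets wells too, since its poor showing rests mostly on one strain and one time point. My firm rule is that I adopt it, or any untested pairing, only if it surpasses both the reference and its best individual ingredient on the same cells and sporozoites.

Dosing starts the day after plating, with daily changes, and resumes after the three-hour inoculation. Nobody should switch the plates to serum medium afterward, or the IWP2 gain will vanish.

I will fix plates on days five and seven, as sizes will not have separated by day three. Counts, HSP70 area, DAPI and MSP1 each get their own analysis, with host nuclei counted to catch detachment. I will measure roughly 100 schizonts per well and decide from medians across three or more independent infections.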